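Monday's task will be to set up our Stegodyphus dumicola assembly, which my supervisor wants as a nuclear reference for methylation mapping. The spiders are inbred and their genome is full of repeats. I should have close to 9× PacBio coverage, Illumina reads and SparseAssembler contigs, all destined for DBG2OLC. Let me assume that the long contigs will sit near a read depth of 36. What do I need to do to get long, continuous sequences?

I need to prune the contigs first. DBG2OLC uses them as anchors between long reads, and in this species at this coverage, filtering by depth and length gives a longer, more contiguous assembly than using them all. I should be ready to lose most contigs and something like 40% of their bases.

I'll plot depth against length and keep contigs over 300 bp, starting at 0.5 to 1.5 times the long-contig depth. For 36, that means 18 to 54. I'll run with `LD 0` to recompute the compressed reads, then polish with all quality-passed short reads.

My benchmate, reading this over, asks, "Do we actually know why throwing sequence away helps?"

The cause isn't settled. Very deep contigs might be collapsed repeats that link unrelated reads, while shallow or tiny ones might anchor poorly. It's also possible that removing the tiny ones explains the whole gain. The improvement in this spider holds whichever explanation is right, so I'm applying both filters.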